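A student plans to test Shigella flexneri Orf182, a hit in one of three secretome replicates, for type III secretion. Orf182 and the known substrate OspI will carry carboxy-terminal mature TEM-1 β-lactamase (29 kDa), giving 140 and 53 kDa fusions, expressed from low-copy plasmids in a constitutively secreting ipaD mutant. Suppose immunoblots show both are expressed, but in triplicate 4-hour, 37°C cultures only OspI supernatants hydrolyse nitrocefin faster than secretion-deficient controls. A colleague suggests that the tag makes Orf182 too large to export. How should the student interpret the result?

The student should conclude that Orf182 is not detectably secreted under these conditions and is probably not a type III substrate.

The size explanation would require the apparatus to have a mass limit between native Orf182, at about 111 kDa, and the 140 kDa fusion. However, substrates are unfolded and threaded through the needle as chains, so a longer protein needs no wider a channel, and some type III systems export effectors of around 200 kDa. A domain that resists unfolding can block export, but the same TEM-1 domain passes through when attached to OspI. Its carboxy-terminal position also leaves any amino-terminal secretion signal free.

The controls make the negative result informative. The immunoblot shows that the Orf182 fusion is made, while OspI shows that the apparatus and the reporter assay work. Even in a constitutively secreting strain, Orf182 gives no more activity than the secretion-deficient background across three cultures. Its appearance in just one of three secretome replicates was weak evidence, and is most simply explained by trace cytoplasmic contamination or misidentification.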